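Crystal violet staining is meant to measure bacterial films: you dissolve the bound dye in ethanol and read its colour. Treated films can retain extra dye, concealing a real increase until a second extraction with acetic acid.

Clearing a detergent-free worm homogenate likewise leaves something behind. Membrane-bound protein sinks with the debris, so a mutant with more of its protein on membranes appears to contain less. Both measurements omit an informative fraction.

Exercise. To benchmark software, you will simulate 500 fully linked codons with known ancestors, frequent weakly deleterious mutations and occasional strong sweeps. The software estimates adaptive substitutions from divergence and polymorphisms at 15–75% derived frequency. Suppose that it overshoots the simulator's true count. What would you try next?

Solution. Inspect what was excluded, since a selective remainder misrepresents the whole. Variants above 75% correspond to the retained dye and sunken protein. They reveal sweeps hauling deleterious mutations to fixation. Without them, these passengers get counted as adaptive, and you might blame sound code.

Subtract the non-synonymous/synonymous ratio at 15–75% from that below 15%. A clearly positive difference here indicates hitchhiking, so rerun with all unfixed variants at or above 15%. The overshoot should shrink.

Unlike a second extraction, widening can also do harm, so diagnose each simulated regime separately. Keep 15–75% where competing beneficial mutations dominate, and consider asymptotic extrapolation under background selection, where both windows can fall far short.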